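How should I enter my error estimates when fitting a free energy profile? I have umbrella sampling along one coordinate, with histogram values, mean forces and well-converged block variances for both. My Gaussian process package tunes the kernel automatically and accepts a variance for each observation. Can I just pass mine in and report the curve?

A quick fit done that way could show false wiggles and incorrect barrier heights. Even perfect sampling variances leave out model mismatch, so the tuner may explain the excess scatter by collapsing the length scale.

Use C = K + blockdiag(σf²I, σd²I) instead, where K is the kernel covariance, and learn both variances jointly with the kernel. All histogram values share σf², and all forces share σd². Let them rise well above your block estimates. This hasn't been tested widely, so check your curve against weighted histogram analysis in well-sampled regions.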